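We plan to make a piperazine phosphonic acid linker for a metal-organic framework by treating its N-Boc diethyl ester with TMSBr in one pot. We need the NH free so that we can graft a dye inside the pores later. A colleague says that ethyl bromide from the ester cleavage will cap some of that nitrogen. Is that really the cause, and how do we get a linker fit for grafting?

Ethyl bromide is the likely culprit, but that has never been shown directly. Reason instead from the outcome. N-Boc piperidinyl phosphonates undergo N-alkylation in this reaction, so your piperazine might too. Replacing NH with N-ethyl removes a grafting site and adds 28 mass units, as does a surviving ethyl ester.

Therefore, compare two few-milligram runs by LC-MS, one plain and one given 3-mercaptopropyl silica (3.5 equivalents) and triethylamine (6.0) before the TMSBr (5.0). If only the plain run shows +28, make your linker with both additives.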